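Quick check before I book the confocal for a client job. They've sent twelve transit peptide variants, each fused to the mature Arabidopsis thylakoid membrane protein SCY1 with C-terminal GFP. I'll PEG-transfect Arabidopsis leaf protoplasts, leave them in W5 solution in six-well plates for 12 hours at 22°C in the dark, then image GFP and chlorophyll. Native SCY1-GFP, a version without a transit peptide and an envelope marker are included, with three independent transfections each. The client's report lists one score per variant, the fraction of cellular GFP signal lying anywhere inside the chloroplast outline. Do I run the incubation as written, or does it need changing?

The part worth examining is the darkness, since SCY1 is a thylakoid protein and light drives the proton gradient across that membrane. If darkness impaired its insertion, imported protein might remain in the stroma or form puncta. Your score counts all of those locations as inside the chloroplast, though, so the distinction would not change the report. Crossing the envelope depends on ATP, which mitochondrial respiration can still supply in the dark, and overnight dark incubation is routinely compatible with import in leaf protoplasts.

Could a variant score well without being imported? A hydrophobic precursor might stick to the chloroplast surface, where confocal resolution would blur it into the outline. Your construct lacking a transit peptide reveals how much the mature protein does that by itself, and the envelope marker shows what a rim looks like. A variant stalled at the envelope could still count, but the client's measure is localisation within the outline, and changing the incubation would not sharpen that boundary. Chlorophyll bleed-through could also mimic targeting, but ordinary channel separation deals with it, and the same negative control would expose it.

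A falsely low score could come from insufficient time or from expression overwhelming the import machinery. Twelve hours at 22°C normally gives enough mature GFP to image, while waiting longer increases accumulation and cell stress. Native SCY1-GFP experiences the same conditions, so a general failure would be obvious, and three independent transfections will show whether differences between variants exceed preparation noise. W5 is a standard holding medium over this period, and adding light could stress the cells without clearly improving this measurement.

Run the incubation as written, for 12 hours in W5 at 22°C in the dark, and book the confocal. I am confident that it suits the score your client has asked for.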